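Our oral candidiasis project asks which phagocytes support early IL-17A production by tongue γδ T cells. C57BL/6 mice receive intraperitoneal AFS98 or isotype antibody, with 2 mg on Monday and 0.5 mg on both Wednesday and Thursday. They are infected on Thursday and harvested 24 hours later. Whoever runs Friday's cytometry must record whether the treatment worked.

Pass the cohort if Langerin⁺ dendritic cells are largely gone. Expect roughly unchanged numbers of Langerin⁻ macrophage-like cells. Demanding the macrophage clearance familiar from other organs would reject successful treatments.

1. Trim off muscle, mince, and digest for 45 minutes at 37°C in trypsin (1 mg/ml), collagenase IV (2.4 mg/ml) and DNase I. This frees intraepithelial cells.
2. Strain and stain without a density gradient to limit losses.
3. Divide live CD45⁺CD11c⁺MHCII⁺ events into four subsets by Langerin and CD11b, since pooling hides selective depletion.
4. Never assign macrophage identity by CD64, because the tongue's Zbtb46-expressing Langerin⁺ cells also stain brightly.
5. Tally Ly6C⁺CCR2⁺ monocytes separately. They still arrive and can conceal resident losses in the CD11b-high Langerin⁻ gate.
6. Compare bead-derived counts with infected isotype controls, because infection itself lowers Langerin⁺ numbers. Include uninfected mice on each antibody to assess residents.
7. Confirm Langerin⁺ loss in epithelial sheets, which avoid dissociation losses.

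Repeat these checks for every cohort. Support for this pattern is limited, and it excludes neither modest macrophage loss nor changes outside the gate.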